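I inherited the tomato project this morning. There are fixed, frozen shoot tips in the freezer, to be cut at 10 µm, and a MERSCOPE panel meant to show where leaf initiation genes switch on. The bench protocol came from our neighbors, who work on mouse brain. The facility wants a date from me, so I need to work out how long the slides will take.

These cells have walls, which proteinase K won't remove, so I could wait forever for brain-like transparency. I'll digest for one day at 47 °C, then hold in enzyme-free clearing buffer at 37 °C for one to four days. Reduced autofluorescence and crisp DAPI-stained nuclei will decide loading. Before hybridizing, I'll take matched images around a 3–8 hour photobleach in 70% ethanol. I'll look again before staining on run day, bleaching another 3 hours if needed. These are wheat timings, so I'll check known markers on a pilot slide.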